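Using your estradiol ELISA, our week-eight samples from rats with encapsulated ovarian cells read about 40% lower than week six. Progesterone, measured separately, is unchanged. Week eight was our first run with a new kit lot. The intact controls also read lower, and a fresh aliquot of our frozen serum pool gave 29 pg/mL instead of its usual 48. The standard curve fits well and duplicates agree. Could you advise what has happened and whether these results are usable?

This is almost certainly an assay shift, most likely from the new lot. Your serum pool fell by 40%, matching the study samples, and the intact controls fell too. A good curve and close duplicates cannot exclude a calibration error. The results give no evidence of graft decline, but they should not be compared directly with week six.

1. Check the new insert for changes in standard concentration, reconstitution or incubation. An overly concentrated standard makes every sample read low.
2. Run freshly prepared standards, the pool, kit controls and six to eight retained week-six samples. If the pool returns to about 48 pg/mL, the problem was confined to that run, and you can simply repeat week eight.
3. Include the old standard on that plate if any remains. Disagreement between standards indicates a calibration difference, while agreement with low serum readings suggests an antibody or matrix effect.
4. If the shift persists, send us both lot numbers, raw absorbances and pool history so we can investigate, and rerun both time points together on one lot.

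If serum is too limited, report each time point relative to its intact controls, noting the lot change. Avoid correcting from the pool alone, since the bias may vary with concentration. For the remaining samples, reserve a single lot and include low and high pools on every plate.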